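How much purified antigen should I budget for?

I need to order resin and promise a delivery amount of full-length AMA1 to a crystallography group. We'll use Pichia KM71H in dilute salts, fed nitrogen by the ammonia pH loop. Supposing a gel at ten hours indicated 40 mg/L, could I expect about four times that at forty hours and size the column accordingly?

You could have nothing to load, since AMA1 in these cultures can be degraded suddenly and totally. Pilot the full induction, checking ammonium and reducing gels every few hours. If product vanishes, first try starting with 5 g/L ammonium chloride, beside unsupplemented and 5.5 g/L sodium chloride controls. AMA1 lasts to harvest in a process combining that supplement with one-fifth salts, reduced copper and cobalt and a short induction, but even then expect about half the purified protein to be clipped. Size the column from measured harvest yield, and promise only the intact fraction you recover.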